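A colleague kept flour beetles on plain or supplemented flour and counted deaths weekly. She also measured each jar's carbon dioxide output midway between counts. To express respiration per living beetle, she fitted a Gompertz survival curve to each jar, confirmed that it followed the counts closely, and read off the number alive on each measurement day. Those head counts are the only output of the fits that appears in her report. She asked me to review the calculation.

Keep the interpolated counts and divide each jar's respiration by them, as she did. Gompertz fits become hazardous when a change in slope or baseline is used to label a treatment, because the two compensate and their split may differ in the next cohort. Such a label needs independent replication. Here the curves only fill gaps between censuses of the very beetles that were counted. Any parameter pair that tracks those censuses gives nearly the same denominator, and she has already checked the fit. I approved the calculation unchanged.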